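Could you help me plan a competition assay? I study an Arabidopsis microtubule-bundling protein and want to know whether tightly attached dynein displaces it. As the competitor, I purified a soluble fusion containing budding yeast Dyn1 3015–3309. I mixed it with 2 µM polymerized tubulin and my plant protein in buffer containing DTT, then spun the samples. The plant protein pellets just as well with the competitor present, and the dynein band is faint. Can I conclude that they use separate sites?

You can't yet, because your competitor probably covers little of the lattice. Its boundaries put the stalk helices in the weak 89:82 alignment, whatever the plasmid label says. Replacing it matters most.

1. Build a strong binder from Dyn1 3097–3220. In the established mouse dynein seryl-tRNA synthetase (SRS) fusion vector, substitute an insert encoding 23 residues of SRS's outgoing helix, this domain, and 29 residues of its return helix. Use no flexible linkers. The SalI and HindIII sites and an N-terminal GFP are tolerated.

2. If contact with the stalk could matter, use 3019–3309 with K3077C and A3250C instead, and form the disulfide. Those boundaries alone do not give full strong binding. You must also remove DTT, including any in your plant protein stock.

3. Express at 16 °C and purify at pH 8.0, which allows the concentrated stocks you will need.

4. Measure affinity without the plant protein. Keep polymerized tubulin T in excess and fit fraction bound = Bmax × T/(Kd + T), with Bmax as the plateau. Expect about 1 µM for the graft and roughly tenfold weaker binding from your present fusion. That ratio is uncertain, so measure both.

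5. Hold tubulin and plant protein constant while titrating the new fusion toward saturation. Plot pelleted plant protein against bound fusion, since equal inputs give unequal coverage. Include tubes without microtubules to detect aggregation. Leave tubulin's tails intact, because your protein's own binding is what you are measuring.

6. If the fusion unexpectedly increases recruitment, test a kinesin motor domain on the same scaffold to check for binding to SRS.

7. Confirm any claim about dynein's state with the whole motor domain, comparing no nucleotide with ATP plus vanadate. The graft's conformation is inferred from its affinity.

If your protein stays bound when dynein approaches saturation, you will have evidence that they can occupy the lattice together.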